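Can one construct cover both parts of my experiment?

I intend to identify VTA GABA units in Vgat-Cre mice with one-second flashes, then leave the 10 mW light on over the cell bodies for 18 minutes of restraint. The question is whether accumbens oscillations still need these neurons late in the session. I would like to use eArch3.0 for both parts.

Best answer: The jump from one second to 18 minutes is what matters. eArch3.0 is fine for identifying units, but in restrained mice at your power its effect on accumbens oscillations diminishes over one minute. If that reflects the neurons resuming firing, you would be judging their late contribution when they were no longer properly inhibited. eNpHR3.0 has an effect that holds for 30 minutes.

Not every lab sees the same time course, so use your electrodes to check. Identify responsive units with the flashes, collect light-off firing during restraint, and track the same units through the long exposure and beyond it. Express each bin as a percentage of that baseline and test against 100% with Bonferroni-corrected one-sample t tests. If the oscillation can recover while the cells remain inhibited, field potentials alone would not reveal it.

Use eNpHR3.0 for both parts, illuminate fluorophore-only controls equally, and interpret minute 18 only after confirming that firing is still down.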